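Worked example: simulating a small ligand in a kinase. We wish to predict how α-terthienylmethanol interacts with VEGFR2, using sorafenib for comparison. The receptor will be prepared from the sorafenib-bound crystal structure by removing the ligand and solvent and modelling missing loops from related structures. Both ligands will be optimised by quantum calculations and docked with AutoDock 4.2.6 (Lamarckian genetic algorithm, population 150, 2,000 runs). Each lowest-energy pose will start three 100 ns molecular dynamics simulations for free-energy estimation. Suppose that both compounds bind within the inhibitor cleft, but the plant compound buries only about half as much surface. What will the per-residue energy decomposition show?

Let's start with what each bar measures. It sums a residue's van der Waals, electrostatic and solvation terms with the ligand. Van der Waals attraction falls off steeply with distance, so half the buried surface generally means fewer contributing residues and a smaller total.

Could something hide that pattern? One strong polar contact can produce a tall bar, but the plant compound has only a single hydroxyl, and desolvation offsets much of its gain. That is unlikely to replace half the contact surface plus sorafenib's hydrogen bonds.

Could the receptor bias us? It was shaped around sorafenib in the DFG-out state, which may flatter sorafenib somewhat. However, that would only reinforce a difference already expected from size, at 32 heavy atoms against 17.

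What would we see if the compound were no inhibitor at all? Almost any greasy molecule placed in this cleft would give favourable hydrophobic bars. We have assumed binding here, so the bars can describe the pose, but they cannot independently prove inhibition.

We therefore expect a sparser, generally weaker profile for α-terthienylmethanol, dominated by van der Waals contacts. Depending on its pose, these will involve a subset of residues such as Val848, Val916, Leu889, Leu1035, Cys1045 and Phe1047, perhaps with one hydroxyl contact. A few may match sorafenib's values, while residues beyond its reach will sit near zero. Sorafenib should show a broader footprint, including hydrogen bonds to Cys919, Glu885 and Asp1046, and a more favourable sum, though not necessarily exactly double.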